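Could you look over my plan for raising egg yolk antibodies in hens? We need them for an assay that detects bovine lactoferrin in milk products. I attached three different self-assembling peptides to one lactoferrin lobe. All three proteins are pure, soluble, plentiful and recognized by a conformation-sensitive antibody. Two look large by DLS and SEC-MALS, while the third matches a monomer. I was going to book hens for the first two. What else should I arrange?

Book hens for the third as well, and for the identical lobe without a peptide. Your goal is antibody yield, and fusions with no visible assembly sometimes boost responses considerably. Agreement between your instruments does not settle this, because both examine protein in dilute buffer. Give every group the same antigen dose and adjuvant, then compare yolk titers against native lactoferrin. If space is tight, reproducibly slower release from an immobilized binding partner can favor a candidate, but its absence should eliminate none. The supporting evidence is limited and comes from mice, so let your birds decide.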